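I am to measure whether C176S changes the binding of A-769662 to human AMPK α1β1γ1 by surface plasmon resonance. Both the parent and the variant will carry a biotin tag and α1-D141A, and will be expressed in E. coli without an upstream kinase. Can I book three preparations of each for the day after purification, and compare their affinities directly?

I would be attributing any difference to one side chain, and I know that removing a part can stop other processes that depend on it. For that to fool me, such a process must be running in the parent.

With active AMPK, one is. Wild-type autophosphorylates β1-Ser108 to roughly 60% in bacteria, stabilising the drug pocket, while C176S stays unphosphorylated there despite being activatable. Weaker binding could then reflect the absent phosphate.

But D141A makes both of my proteins kinase-dead. Neither can autophosphorylate, so the cysteine replacement has no Ser108 phosphate to take away. I will keep the next-day booking, run the same concentration series over both proteins as purified, and compare fitted affinities across the three independent preparations.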